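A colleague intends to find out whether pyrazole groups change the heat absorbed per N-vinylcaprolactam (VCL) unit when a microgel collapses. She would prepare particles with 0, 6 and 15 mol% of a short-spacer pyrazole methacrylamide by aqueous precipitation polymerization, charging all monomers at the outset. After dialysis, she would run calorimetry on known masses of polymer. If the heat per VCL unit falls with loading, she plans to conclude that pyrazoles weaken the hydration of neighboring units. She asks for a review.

The natural first move is to divide each heat by the VCL content implied by the recipe. That denominator is too large. In aqueous batch VCL polymerization, short-spacer pyrazole methacrylamides are overrepresented in the particles, increasingly so with loading and reaching around twofold. At 15 mol%, the extreme outcome is pure comonomer spheres that never collapse. A smaller heat could therefore just mean less VCL.

She should establish the denominator as follows, beginning with the highest feed.

1. Weigh m grams of dialyzed, dried microgel, add a known quantity of benzyl benzoate and acquire a proton NMR spectrum in deuterated chloroform.
2. Confirm that poly(VCL) signals are present. Without them, a heat per VCL unit has no meaning.
3. Integrate an unobstructed comonomer peak and calculate its moles as n = n_standard × (I/H)/(I_standard/H_standard), where I denotes area and H the protons responsible.
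4. Using the comonomer's molar mass M and disregarding crosslinker, find VCL moles as v = (m − nM)/139.2. The true loading is n/(n + v).
5. Repeat for the 6 mol% sample, and divide each heat per gram by its own v/m.

If the loadings are high, she should rebuild the series with BPMA-L, a long-spacer pyrazole methacrylate that delivers the intended content at 5–15 mol%. Feeding less of the original monomer, or adding it 3 minutes after initiation, only trims the excess and calls for fresh spectra. Late addition also enlarges the particles.

She might ask, "Do we actually know why the VCL gets left out?"

The cause is unsettled. Pyrazoles close to the backbone might make growing chains too hydrophobic for VCL to join, or methacrylamides might copolymerize poorly with VCL at any spacer length. Her calculation needs the same correction either way, so she should book the NMR time before the calorimeter.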